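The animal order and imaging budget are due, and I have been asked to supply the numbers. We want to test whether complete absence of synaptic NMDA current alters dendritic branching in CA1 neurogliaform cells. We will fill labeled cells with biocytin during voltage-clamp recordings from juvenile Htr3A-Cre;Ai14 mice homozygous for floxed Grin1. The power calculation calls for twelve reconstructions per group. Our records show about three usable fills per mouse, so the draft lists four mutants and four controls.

Four mutants would give me twelve red cells but probably only three of the kind we want. This driver abolishes synaptic NMDA current in roughly a quarter of labeled cells, while about half keep NMDA/AMPA ratios above 1. Tracing them as one group would blur any branching difference, and waiting until the third week will not raise the yield.

The budget should be cells needed divided by the qualifying fraction: 12 / 0.25 = 48 usable fills, or about sixteen mutants.

Every fill also needs its own physiology. Under GABA receptor blockade, we will take the AMPA peak at −70 mV, block AMPA receptors, and take the NMDA peak at +50 mV with identical stimulation, checking some with AP5. Cells without NMDA current form the test group. Those whose NMDA/AMPA ratio reaches the matched control range become same-slice controls, so I will budget for tracing them too. Intermediate cells stay separate.

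The one-in-four figure is only a starting estimate, so I will recalculate from our first litters before breeding the rest.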